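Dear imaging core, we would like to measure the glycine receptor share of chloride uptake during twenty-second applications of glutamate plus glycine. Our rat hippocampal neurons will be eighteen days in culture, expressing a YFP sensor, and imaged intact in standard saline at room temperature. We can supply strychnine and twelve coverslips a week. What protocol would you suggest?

Thanks for the details. Getting a share from an antagonist assumes that the other contributors carry on unchanged. Where treatment strengthens one of them, the share comes out too low, or below zero. Lake ecologists meet this with BES, which inhibits methanogens but can raise methane output from some other source, possibly photosynthetic bacteria.

Your contributors are linked through membrane potential. Glycine receptors admit chloride, but also damp the depolarization caused by glutamate. With strychnine, that depolarization can roughly triple, probably forcing more chloride through the remaining pathways. You could get a bigger signal with the receptors blocked, put it down to acidification, and conclude that they carry nothing.

We would plan on the blocker being able to raise chloride. Let's image strychnine, the mixture and both together against vehicle, then repeat with external chloride cut to about 8 mM using gluconate. An enhancement caused by influx should disappear. If it remains, we'll examine pH and optical interference. Please also set aside coverslips for current clamp under those three treatments. If strychnine changes the voltage that the mixture reaches, report its net effect, and we'll compare responses at a clamped voltage to estimate the receptors' share.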